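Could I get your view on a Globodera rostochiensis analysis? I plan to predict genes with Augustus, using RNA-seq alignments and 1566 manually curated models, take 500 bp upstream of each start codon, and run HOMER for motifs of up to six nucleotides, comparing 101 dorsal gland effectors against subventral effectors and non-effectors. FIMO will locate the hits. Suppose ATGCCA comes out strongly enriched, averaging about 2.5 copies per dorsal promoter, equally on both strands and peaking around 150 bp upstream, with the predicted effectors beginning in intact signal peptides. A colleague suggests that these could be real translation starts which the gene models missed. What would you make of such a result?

The ATG inside ATGCCA makes your colleague's idea worth considering, since gene predictors do misplace starts and secreted effectors can be hard to model. So I ask what missed starts would look like. They would lie on the coding strand, usually once per gene, in transcribed sequence and in frame with the protein, directly or after splicing.

That fits poorly here. Half the copies read TGGCAT on the coding strand and cannot initiate that gene, and 2.5 copies per promoter is too many for a start site. The signal peptides also count against it. Missed starts about 150 bp upstream would add roughly 50 residues, absent introns, ahead of sequences that already look like proper secretory N-termini. A few models could be wrong, but explaining the enrichment would require most to be wrong, and specifically in dorsal gland genes.

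I also wonder whether duplicated effector families inflate the enrichment by contributing near-identical promoters. That could exaggerate the significance, but chance gives only roughly 0.25 copies per 500 bp across both strands. A few families would have to dominate the set or carry many copies to explain a tenfold excess, and counting hits per family would readily show that.

I would read ATGCCA as a likely dorsal gland promoter element, with the repetition, orientation independence and positional preference expected of a transcription factor binding site. Its ATG is most likely incidental. I would keep the gene models and use the motif, together with signal peptides, to nominate further dorsal effectors, although regulatory function would still need experimental confirmation.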